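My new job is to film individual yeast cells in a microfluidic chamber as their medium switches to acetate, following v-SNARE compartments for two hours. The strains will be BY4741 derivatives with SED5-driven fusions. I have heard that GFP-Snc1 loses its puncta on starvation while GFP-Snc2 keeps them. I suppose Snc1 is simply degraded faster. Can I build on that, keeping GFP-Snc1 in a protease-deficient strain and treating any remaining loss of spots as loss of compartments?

I cannot rest the experiment on that explanation. GFP-Snc1 does turn diffuse in nearly every cell, while GFP-Snc2 stays bright on a few enlarged puncta, but the cause is unknown. Degradation is one possibility alongside sorting, abundance and sensitivity to the tag. A protease mutant might therefore rescue nothing, and I would record compartments as lost while they were still there. GFP-Snc1 is already fainter and mostly diffuse during growth, and tandem GFP does not help.

Here is what I need to do instead.

First, I will integrate a single N-terminal GFP at the SNC2 locus under the SED5 promoter, leaving the proteases alone.

Second, I will add Drs2-3xmCherry, tagged at its C-terminus, as an integral trans-Golgi marker and confirm that the labels overlap in starved cells. GFP-Tlg2 with mCherry-Snc2 is my fallback, since red Snc2 is dim. A peripheral marker such as Sec7 would need validating in starved cells.

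Third, I will record growing cells before switching the flow. I expect Snc2 mainly on internal structures and the necks of large buds, with about five trans-Golgi puncta per cell.

Fourth, I will flow in 2% potassium acetate, making sure that I have frames within the first 45 minutes and the final 30. I expect about two enlarged Drs2 foci per cell, declining with time, and none in roughly a tenth of cells.

Fifth, I will score the fraction of cells with foci in each channel before measuring overlap. If I use Tlg2, its correlation with Snc2 should rise from weak in growth to strong in starvation.

These movies will describe Snc2, and will not tell me whether native Snc1 is present or active. I am dropping the protease mutant and building the GFP-Snc2 Drs2-3xmCherry strain.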